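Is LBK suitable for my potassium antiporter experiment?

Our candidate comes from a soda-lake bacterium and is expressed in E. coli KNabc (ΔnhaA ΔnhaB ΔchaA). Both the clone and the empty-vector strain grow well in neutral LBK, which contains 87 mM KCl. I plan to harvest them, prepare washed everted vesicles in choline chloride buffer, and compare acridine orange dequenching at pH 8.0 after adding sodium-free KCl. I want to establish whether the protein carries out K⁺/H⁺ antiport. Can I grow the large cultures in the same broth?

Yes, use your usual LBK.

The KCl in that broth causes trouble when alkaline growth is itself the evidence for antiport. It helps the host cope with high pH, so empty-vector cells grow at pH 8.0, and pushing to 8.5 can stop true positives as well. For such a screen, you would omit KCl, buffer at pH 8.0 and read growth at 24 hours.

Your measurement comes from washed vesicles, however. The cultures only supply membranes, and no conclusion depends on which strain survives. Washing removes the broth, and you decide when potassium enters the cuvette. Healthy growth of both strains is just what you need.

Prepare the two batches identically and use equal amounts of membrane protein. Energise them with a respiratory substrate free of sodium and potassium, wait for the fluorescence quench to settle, and add your KCl. Express the recovery as a percentage of the initial quench. Reproducible recovery clearly above that of the empty-vector vesicles is evidence that your protein exchanges K⁺ for H⁺.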